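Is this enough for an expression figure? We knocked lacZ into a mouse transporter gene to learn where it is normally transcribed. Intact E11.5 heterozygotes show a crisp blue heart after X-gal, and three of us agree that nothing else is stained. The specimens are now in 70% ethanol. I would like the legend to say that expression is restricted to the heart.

Section through the heart and liver before writing "restricted". With enhancer reporters at this age, liver staining can escape notice even in convincing whole mounts, probably because the organ has its own colour and is tucked just below the heart. Your knock-in shares that anatomy, and all three of you had the same outside view. There is no established miss rate, so check your own specimens.

Tell whoever processes them to use no xylene, including for dewaxing and mounting. It can dissolve the precipitate and hand you a false negative. Give 20 minutes each in 80% ethanol, 95% ethanol, three absolute ethanol baths, and 50:50, 80:20, 90:10 and 100:0 paraffin:alcohol.

Take 5 µm sections from several heterozygotes and a wild-type littermate. Photograph some in bright field without counterstain, and use H&E on neighbouring ones for orientation. Make sure the heart is still blue, then look for intracellular liver stain on two or more sections. Include the round erythroblasts in the sinusoids, since expression need not be in hepatocytes.

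Meanwhile, describe liver expression as "not detected in whole mount".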